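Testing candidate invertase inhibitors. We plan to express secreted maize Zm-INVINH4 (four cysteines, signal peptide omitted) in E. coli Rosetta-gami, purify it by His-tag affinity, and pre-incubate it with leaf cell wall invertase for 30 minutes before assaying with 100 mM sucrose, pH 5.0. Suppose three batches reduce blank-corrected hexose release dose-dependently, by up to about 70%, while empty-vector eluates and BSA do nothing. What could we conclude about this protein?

We could conclude that recombinant Zm-INVINH4 inhibits leaf cell wall invertase in vitro, removing up to about 70% of its activity at pH 5.0 and 100 mM sucrose after pre-incubation.

Dose dependence across three batches makes this a reproducible property of the preparation. The inactive empty-vector eluates argue against co-purifying bacterial proteins or elution buffer as the cause, and the BSA result shows that simply adding protein does not do it.

Inhibitors of this family use their four cysteines to form two disulfide bridges, so it is reasonable to ask whether the protein folds properly in bacterial cytoplasm. Rosetta-gami, however, carries trxB and gor mutations that allow disulfides to form there. Misfolding would also be expected to cost activity, making it a concern mainly if we saw no inhibition. Any inactive fraction here would only make us underestimate potency per microgram.

Zm-INVINH4 would therefore move from candidate to functional invertase inhibitor, active at a pH that suits its expected location in the cell wall.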